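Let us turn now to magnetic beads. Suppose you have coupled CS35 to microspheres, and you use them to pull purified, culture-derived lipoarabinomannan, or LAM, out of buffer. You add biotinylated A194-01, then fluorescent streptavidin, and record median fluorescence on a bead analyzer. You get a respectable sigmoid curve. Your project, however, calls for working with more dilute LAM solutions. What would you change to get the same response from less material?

Most of you will suggest a brighter label. But a label only reports antibodies that have bound. These two antibodies recognize arabinan tips, and something like a third of those tips carry succinate within the epitope. That probably keeps antibodies off, so we remove the esters.

Put an aliquot in 0.25 N sodium hydroxide at 37 °C, initially for two hours. Neutralize it and desalt it. Give a second aliquot premixed acid and base and the same cleanup. Match their carbohydrate concentrations, titrate both on your beads, and divide the native EC50 by the treated EC50.

You may object that we have just destroyed the lipid anchor. We have, and if LAM had to stick to bare polystyrene, we would pay for it. Here an antibody holds the carbohydrate, which survives the base.

In a plate sandwich, you can expect saturation with about eight to ten times less LAM. The same reasoning applies to beads, although the size of that gain is unverified, so your paired curves must settle it. Measure the detection limit separately, and do not assume that the benefit extends to patient specimens.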